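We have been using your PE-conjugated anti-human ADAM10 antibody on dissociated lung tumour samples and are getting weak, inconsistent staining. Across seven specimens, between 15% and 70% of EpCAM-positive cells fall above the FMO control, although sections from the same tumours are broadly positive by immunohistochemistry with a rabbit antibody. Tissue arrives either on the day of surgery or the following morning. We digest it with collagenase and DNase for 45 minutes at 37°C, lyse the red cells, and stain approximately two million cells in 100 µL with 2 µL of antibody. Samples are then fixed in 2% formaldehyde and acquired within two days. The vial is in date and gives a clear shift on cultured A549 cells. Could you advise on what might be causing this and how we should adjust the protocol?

The likeliest cause is variable loss of surface ADAM10 during storage and digestion. Immunohistochemistry also detects intracellular protein, so it can remain positive. We suggest checking the following:

1. Put A549 cells through your complete protocol, comparing staining with and without digestion and fixation. If digestion reduces it, try 20 to 30 minutes with purified, low-protease collagenase.
2. Check whether the weakest specimens arrived overnight. Keep tissue in storage medium at 4°C, and include a fixable viability dye and Fc block.
3. Titrate 2, 5 and 10 µL on a digest for 30 minutes at 4°C, since leukocytes and stroma also consume antibody.
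4. Wash out fixative after 15 minutes and acquire within 24 hours.

Report median fluorescence relative to the FMO, because percentages exaggerate variation in dim staining. If staining remains weak, try another clone. If yours is 11G2, also add annexin V in calcium-containing buffer before fixing to see whether the dim cells are apoptotic. Apoptosis appears to hide this epitope on T cells and might do so in tumours.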